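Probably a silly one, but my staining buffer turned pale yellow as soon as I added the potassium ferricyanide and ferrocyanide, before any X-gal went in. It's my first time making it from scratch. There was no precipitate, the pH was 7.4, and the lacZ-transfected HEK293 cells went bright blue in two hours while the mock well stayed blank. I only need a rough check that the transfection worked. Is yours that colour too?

Yes, pale yellow is exactly right. Potassium ferricyanide is yellow in solution at the usual 5 mM, and bright blue cells with a blank mock well show that both your buffer and your transfection worked.

For next time, keep the ferricyanide and ferrocyanide stocks in the dark at 4°C and add the X-gal just before use.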